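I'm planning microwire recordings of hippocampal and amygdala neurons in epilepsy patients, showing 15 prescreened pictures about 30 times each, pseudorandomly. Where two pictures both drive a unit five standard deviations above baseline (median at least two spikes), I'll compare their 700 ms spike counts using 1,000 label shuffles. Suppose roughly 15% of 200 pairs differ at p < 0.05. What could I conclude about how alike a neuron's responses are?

If each neuron responded identically to its effective pictures, about 10 of 200 pairs would differ by chance. You would have about 30, which points to some real differences.

Could 30 trials be so few that large differences are hiding among the rest? Assuming roughly Poisson counts averaging four spikes, the standard error of a difference is about half a spike. You would therefore detect a gap of roughly 1.5 spikes about 80% of the time, and a twofold difference almost always. Even for units averaging two spikes, or with somewhat more variable firing, twofold differences would usually show. If such differences were common, far more than 15% of pairs would be significant. Gaps of 10–20% would often be missed, but those responses would still be much alike.

You could conclude that, among pictures passing your response criterion, a neuron usually fires with similar strength to each. About 85% of pairs are indistinguishable by spike count at this resolution, and a small minority measurably differ.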